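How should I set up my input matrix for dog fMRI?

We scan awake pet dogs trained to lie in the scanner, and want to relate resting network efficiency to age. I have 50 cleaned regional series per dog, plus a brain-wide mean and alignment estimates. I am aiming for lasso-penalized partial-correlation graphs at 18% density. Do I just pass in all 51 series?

Head movement spreads shared fluctuations across regions, and graphical lasso metrics remain sensitive to it at around 5–25% density, becoming largely insensitive only above that. Expect no protection from a 51st series. What reduces the dependence is removing the mean first: fit region = a + b·mean + residual, then supply the 50 residual series.

Support is limited and comes from humans. Check your dogs by correlating efficiency with average framewise displacement, with and without regression, at equal densities. Report both, since regression can also distort age differences.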